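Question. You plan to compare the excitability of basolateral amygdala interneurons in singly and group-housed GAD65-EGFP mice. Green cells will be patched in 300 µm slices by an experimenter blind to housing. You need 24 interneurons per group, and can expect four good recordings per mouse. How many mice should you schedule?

Model answer. Biased choice of cells might seem the chief danger, but blinding keeps the experimenter from favouring either group.

The weaker assumption is that a sign trusted in one setting identifies the same thing in another. Other populations may share it there, inflating the count. Pinkness usually marks a bacterially infected root nodule, for instance, yet hormone-treated chickpeas can form pink swellings with no such infection.

Here green fluorescence earned its reputation in cortex and hippocampus. Six mice per group would supply 24 green cells, but too few interneurons, and averages mixed with another class.

Limited staining evidence indicates that about a third of this line's green cells in the basolateral amygdala are principal neurons. First stain sections from several mice for CaMKII, find the positive fraction p of green cells, and plan at least 24/(1 − p) recordings. Fill every cell, accept those with sparsely spiny dendrites and VGAT-positive boutons, and report the others separately. Provisionally, schedule 36 recordings, or nine mice, per group.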